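A hasty reader of a magnetic resonance spectrum from mouse lumbar cord would label one peak myo-inositol, as in brain. It is probably mostly glycine, which resonates at nearly the same position, so its rise can be mistaken for a glial reaction.

Likewise, a bacteriophage stock giving one density band and one shape under the microscope may hold two phages, whose combined abilities would be credited to one. In each case, the measurement merges things that differ.

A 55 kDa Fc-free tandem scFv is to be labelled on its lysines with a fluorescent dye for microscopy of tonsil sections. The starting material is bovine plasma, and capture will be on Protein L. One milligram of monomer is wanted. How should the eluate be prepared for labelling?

Choosing by size alone would repeat these errors. Bovine kappa chains near 50 kDa share the monomer's peak, as glycine shares myo-inositol's. They would take up dye too, and any staining they produced would be attributed to the scFv.

Protein L's reputation for ignoring bovine immunoglobulin is unreliable in plasma: IgG and albumin–product complexes can also come through. Exchange the eluate into phosphate-buffered saline at pH 7.2 and apply it to Protein G. This binds IgG and lets the Fc-free fragment pass, so keep the flow-through. Separate it on Superdex 200, reject the dimer shoulder, and select fractions on silver-stained gels resolving 50 from 55 kDa. If kappa chains persist, include antigen-negative tissue in the staining.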